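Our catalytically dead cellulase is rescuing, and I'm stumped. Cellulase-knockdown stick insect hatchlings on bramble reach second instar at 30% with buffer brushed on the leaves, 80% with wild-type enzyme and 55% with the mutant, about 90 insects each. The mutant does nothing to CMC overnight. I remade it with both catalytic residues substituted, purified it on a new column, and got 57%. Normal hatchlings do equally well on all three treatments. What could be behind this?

My best bet is that the hatchlings are using the mutant as food. Leaf protein sits behind walls they struggle to open, so even a tiny amount on the surface can improve survival, while normal hatchlings already get enough. Less likely, it binds and loosens cellulose without cutting it. The double mutant and new column make residual activity and wild-type carryover unlikely.

Compare buffer and the mutant with an equal mass of BSA, boiled mutant and an empty-vector mock purification. If BSA and boiled mutant both rescue, it is probably nutritional. If only intact mutant works, suspect binding, and confirm by disrupting its binding site and checking with an Avicel pull-down. If the mock rescues, suspect a host contaminant that CMC misses and add size exclusion.

Keep about 90 per group and record leaf area eaten, since protein might simply stimulate feeding. Meanwhile, the roughly 25 points between mutant and wild type are your best estimate of the catalytic contribution.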